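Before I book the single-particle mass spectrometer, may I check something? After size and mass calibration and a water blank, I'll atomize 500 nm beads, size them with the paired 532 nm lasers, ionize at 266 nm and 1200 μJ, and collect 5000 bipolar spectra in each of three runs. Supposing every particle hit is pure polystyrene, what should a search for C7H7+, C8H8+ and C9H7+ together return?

Probably only a minority of your spectra, possibly very few, even though every hit is polystyrene. It's the 1200 μJ that bothers me. You're looking for m/z 91, 104 and 115, all fragments that need the aromatic structure to survive. Polystyrene absorbs at 266 nm, and its fragments can absorb more photons within the same pulse. With ordinary focusing, that much energy should drive them largely down to carbon clusters and small hydrocarbon ions, such as m/z 12, 24, 36 and 39. I'd expect the styrene ion at 104 to be especially vulnerable, and since you require all three, losing one loses the particle.

Some beads will catch the weaker edge of the beam and keep the signature, so I can't give you an exact fraction. Your calibration and blank could look perfect throughout.

I'd book it, but begin with a short energy series from roughly 200 μJ upward. Then collect the three runs wherever the trio survives best with a usable hit rate, probably at a few hundred microjoules.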